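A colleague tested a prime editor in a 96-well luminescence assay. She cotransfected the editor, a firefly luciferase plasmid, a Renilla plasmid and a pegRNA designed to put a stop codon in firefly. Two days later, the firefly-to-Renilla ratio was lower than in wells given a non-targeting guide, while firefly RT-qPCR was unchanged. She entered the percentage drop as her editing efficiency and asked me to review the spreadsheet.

That entry probably overstates editing. A targeted nickase can reduce reporter protein while leaving both sequence and mRNA level unchanged. The non-targeting wells miss this background, and dividing by Renilla cannot be trusted to remove it. Its size needs measuring afresh for luciferase. She should repeat the plate, adding wells with the same pegRNA and Cas9 H840A nickase lacking reverse transcriptase. Their fractional drop from the non-targeting wells is the background. For efficiency, she should deep-sequence the target from parallel wells and divide reads with exactly the intended edit by all aligned reads.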